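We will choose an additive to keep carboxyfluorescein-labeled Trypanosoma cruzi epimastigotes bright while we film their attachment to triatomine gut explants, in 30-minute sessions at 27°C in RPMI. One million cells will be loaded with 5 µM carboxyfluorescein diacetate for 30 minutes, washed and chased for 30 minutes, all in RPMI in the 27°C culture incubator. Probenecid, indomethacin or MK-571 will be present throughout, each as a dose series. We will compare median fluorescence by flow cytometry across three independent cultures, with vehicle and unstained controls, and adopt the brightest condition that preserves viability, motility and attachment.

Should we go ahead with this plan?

The medium may influence this comparison as much as the additives do. Standard RPMI relies on bicarbonate and needs about 5% CO₂ to hold its pH, whereas a 27°C incubator for epimastigotes usually runs on air. Unless yours is gassed or the medium is otherwise buffered, it will probably drift alkaline during the hour of loading and chase, and again on the microscope.

That matters because alkaline medium speeds hydrolysis of the diacetate outside the cells, reducing the dye available for loading. Carboxyfluorescein brightness also depends on intracellular pH, and all three inhibitors are weak acids whose entry can fall as external pH rises. Vehicle controls would share the drift but could not reveal its effect on drug potency, so the best dose in a tube might disappoint in a shallow, open imaging chamber. The size of this risk is uncertain, since the parasites regulate their internal pH and gas loss depends on the vessel.

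The other objections are less persuasive. Having inhibitors present throughout mixes improved loading with improved retention, but either serves your aim of bright cells. Toxicity or altered adhesion could make a bright condition useless, yet your viability, motility and attachment criteria already address that. Cytometry does not reproduce photobleaching, but the same dye under the same illumination should bleach similarly across conditions, leaving the ranking largely intact. The 30-minute chase is also a reasonable match for the length of a session.

Go ahead, using bicarbonate-free RPMI with 25 mM HEPES for loading, washing, chase and filming, adjusted to pH 7.2 at 27°C after the additives are in. If your RPMI already holds its pH in both the incubator and the imaging chamber, the plan can run unchanged.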